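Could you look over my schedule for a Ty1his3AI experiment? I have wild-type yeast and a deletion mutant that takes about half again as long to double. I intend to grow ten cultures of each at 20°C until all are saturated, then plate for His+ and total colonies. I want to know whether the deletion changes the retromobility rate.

Harvest earlier, while both strains are mid-exponential. His+ frequency does not simply accumulate: early stationary phase can cut apparent rates roughly sixfold, and not necessarily equally across strains.

Inoculate at 5,000 cells/mL and collect each culture at a measured 10⁷ cells/mL, after checking that growth is still exponential there. Both strains then complete about eleven doublings, taking roughly two days for wild type and three for your mutant. Plate at once on histidine-free and rich media, because regrowth, even at 30°C, erodes the frequency. Report apparent rates with phase and doublings.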